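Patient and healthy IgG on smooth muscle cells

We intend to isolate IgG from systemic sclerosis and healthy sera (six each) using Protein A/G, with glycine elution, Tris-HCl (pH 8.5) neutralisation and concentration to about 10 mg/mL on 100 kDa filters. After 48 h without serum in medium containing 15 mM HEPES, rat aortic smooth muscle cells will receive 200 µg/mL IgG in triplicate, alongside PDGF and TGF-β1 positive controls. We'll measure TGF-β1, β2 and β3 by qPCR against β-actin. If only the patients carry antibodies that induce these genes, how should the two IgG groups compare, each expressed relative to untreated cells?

Concentrating IgG on a filter does not exchange its buffer, so glycine and Tris will reach the cells. However, going from 10 mg/mL to 200 µg/mL is a fiftyfold dilution, leaving roughly 2 mM of each with typical recipes. These neutralised amounts should barely alter pH or osmolality in medium containing 15 mM HEPES. Both groups also receive the same buffer, so it could not create a patient-specific response.

Carryover of serum TGF-β, which can induce its own expression, is another possibility. The IgG dose corresponds to roughly 2% serum, so even complete carryover would supply only around 1 ng/mL, mostly latent. Affinity purification should leave a small fraction of that, making substantial induction unlikely.

Patient IgG should therefore raise the responsive TGF-β transcripts above both untreated cells and healthy IgG, while healthy IgG should remain near onefold. Any small effect of buffer or added protein should be shared, making patient versus healthy IgG the decisive comparison. The size of the increase cannot be predicted and may differ among donors and isoforms.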